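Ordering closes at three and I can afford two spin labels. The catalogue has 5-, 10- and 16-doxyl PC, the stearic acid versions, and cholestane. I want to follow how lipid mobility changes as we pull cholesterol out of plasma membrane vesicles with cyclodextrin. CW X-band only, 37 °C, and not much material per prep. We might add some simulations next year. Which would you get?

Get 5- and 16-doxyl stearic acid. Both enter ready-made membranes easily, which matters with small preps. The 5-doxyl reports order near the surface through its outer splitting, and the 16-doxyl reports mobility near the centre through its linewidths and heights.

The PC versions are better mimics of phospholipids and would be my choice for liposomes, but they are awkward to load into native vesicles. Cholestane reports sterol motion rather than chain motion, and the 10 position adds less than the two extremes. Next year's simulations needn't change the order, since you can model the stearates.

Deplete first, wash out the cyclodextrin thoroughly, then label, because cyclodextrin binds these probes too. Try 0, 2, 5 and 10 mM methyl-β-cyclodextrin for 30 minutes at 37 °C, and assay the remaining cholesterol against phospholipid. Dry the label from ethanol, add vesicles to give about 1 mol% of total lipid, incubate for 10 to 15 minutes, and pellet into a capillary.

Keep the pH fixed, since it affects where the stearates sit, and measure promptly because residual reductants can destroy the signal. Three sharp extra lines mean free label, so wash again or use less. If you can spare one control, restore cholesterol with loaded cyclodextrin and check that the change reverses.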